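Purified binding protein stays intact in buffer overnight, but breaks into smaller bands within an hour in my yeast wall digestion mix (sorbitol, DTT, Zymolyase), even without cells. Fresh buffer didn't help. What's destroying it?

The culprit is almost certainly protease in the Zymolyase. It is a partly purified enzyme preparation containing an alkaline protease alongside the β-1,3-glucanase. That protease helps open the wall's outer mannoprotein layer, and it will attack your protein with or without cells. DTT may make matters worse by loosening any disulfide-stabilized domains.

To confirm it, incubate your protein for an hour at the usual temperature in sorbitol buffer alone, with DTT, with Zymolyase, with the complete mix, and with the complete mix made using boiled Zymolyase. Include an enzyme-only lane to identify its bands. Stop the reactions by heating immediately in hot sample buffer, because proteases can keep cutting in SDS. Fragments that appear only with active enzyme settle it. If DTT alone produces them, suspect an already nicked protein held together by disulfides, though that would only look different on a nonreducing gel.

I would try these fixes in order:

- Digest the walls first and add your protein afterward. Wash the spheroplasts two or three times in buffered 1 to 1.2 M sorbitol, spinning at about 500 to 1,000 × g, then add the protein with 1 mM fresh PMSF and an inhibitor cocktail. Bind on ice if your assay allows.
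- If the protein must be present during digestion, pretreat the enzyme with 1 to 2 mM PMSF or AEBSF, and add BSA at about 1 mg/mL as a competing substrate. Inhibiting the protease can slow spheroplasting, so check that cells still lyse when diluted into water.
- If cleavage persists, switch to a recombinant β-1,3-glucanase specified as protease-free, and pretreat the cells with DTT to help it reach the glucan. Ordinary lyticase can contain protease too, so test any replacement without cells first.

If your protein binds a cell surface protein, Zymolyase may also be clipping that target. In that case, weak binding after washing would be a good reason to go straight to the protease-free enzyme.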